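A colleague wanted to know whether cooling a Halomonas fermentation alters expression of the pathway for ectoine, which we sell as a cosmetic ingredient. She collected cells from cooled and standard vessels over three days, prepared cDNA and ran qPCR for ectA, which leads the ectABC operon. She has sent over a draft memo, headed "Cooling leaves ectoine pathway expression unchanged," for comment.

The heading claims more than was measured. Sharing a promoter does not oblige ectB and ectC to behave like ectA, and either could have gone up or down unnoticed. Evidence on how commonly this happens is slight, but her leftover cDNA can settle this case. She should run a separate amplicon within each gene, compare cooled with standard vessels at each time, and measure ectoine per cell in those samples. "Unchanged" requires confidence intervals that rule out an important shift for all three. Until then, the memo should name ectA and call the others untested.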